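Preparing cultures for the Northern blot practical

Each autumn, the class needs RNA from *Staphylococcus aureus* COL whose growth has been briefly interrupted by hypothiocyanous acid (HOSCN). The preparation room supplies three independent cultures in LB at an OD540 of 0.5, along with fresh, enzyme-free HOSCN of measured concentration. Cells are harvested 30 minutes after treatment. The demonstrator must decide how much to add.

1. Check the medium. In supplemented RPMI, even 250 µM barely slows COL, despite the low thiol content. These cultures are already in LB, where COL is more sensitive, so titrate as usual.
2. Split each culture and add 0, 95, 135, 175 or 250 µM, matching volumes with buffer so that dilution cannot mimic inhibition.
3. Follow OD for four hours, because 135–250 µM should stall growth for one to two hours before recovery.
4. Choose a dose, usually about 175 µM, whose delay outlasts harvest. Confirm that viable counts hold, because regrowth can hide killing.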